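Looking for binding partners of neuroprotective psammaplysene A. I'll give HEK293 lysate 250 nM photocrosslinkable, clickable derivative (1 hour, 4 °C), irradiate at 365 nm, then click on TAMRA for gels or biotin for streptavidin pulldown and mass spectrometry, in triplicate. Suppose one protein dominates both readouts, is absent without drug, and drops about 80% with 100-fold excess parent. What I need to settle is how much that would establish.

Irradiation traps whatever sits next to the photoreactive group, so labelling reflects occupancy, protein abundance and crosslinking efficiency. Absence without drug excludes a protein that merely sticks to the beads, carries endogenous biotin or reacts with the click reagents. Agreement between gel and pulldown shows that the signal does not depend on the reporter, although both share the same crosslinking step.

Competition carries the most weight. An abundant, sticky protein could dominate through random contacts or affinity for the added linker, but unmodified parent would not normally displace that labelling. An 80% drop indicates a saturable interaction shared by probe and parent. The remaining 20% could be incomplete competition or background.

Could the excess parent lower labelling just by absorbing the UV? A 100-fold excess is only 25 µM. Even allowing a generous extinction coefficient of roughly 1,000 per molar per centimetre at 365 nm, well beyond its main absorption, the absorbance would be about 0.025 over a centimetre. That removes around 6% of the light at most, far too little to explain an 80% loss.

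Labelling at 250 nM is consistent with reasonably tight binding, but covalent capture and a single competitor concentration do not give a dissociation constant. Lysate also retains complexes, so the binding site could involve an associated protein or RNA. Purified-protein binding would address that, and knockdown or a binding-defective mutant in a neuronal protection assay would test function.

If consistent across the triplicates, this result establishes the protein as a specific, parent-competable binding partner of psammaplysene A in HEK293 lysate, most likely through direct contact. It is the clear lead candidate to pursue, with its role in neuroprotection still to be tested.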